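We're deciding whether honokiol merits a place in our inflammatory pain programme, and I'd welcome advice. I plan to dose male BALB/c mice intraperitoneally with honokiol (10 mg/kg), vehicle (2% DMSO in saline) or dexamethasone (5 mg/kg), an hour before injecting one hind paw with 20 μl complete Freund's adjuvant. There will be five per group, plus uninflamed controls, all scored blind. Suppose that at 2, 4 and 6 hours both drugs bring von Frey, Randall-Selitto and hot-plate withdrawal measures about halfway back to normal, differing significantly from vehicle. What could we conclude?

All three tests depend on a motor response, so their agreement does not by itself exclude weakness or sedation. Honokiol enhances GABA-A receptor activity, which makes this worth considering. However, overt sedation and muscle relaxation are generally associated with doses well above those needed for its subtler behavioural effects. To account for this result, a single 10 mg/kg dose of a fairly rapidly cleared compound would have to impair withdrawal substantially from three to seven hours after injection. That is unlikely, and reduced hypersensitivity is the more economical explanation.

Formulation is another consideration. At a typical 10 ml/kg, the dose requires 1 mg/ml, and honokiol may not stay fully dissolved in 2% DMSO. Precipitation would make exposure lower or more variable, which matters for estimating potency, but would be unlikely to create a consistent benefit over vehicle.

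The reasonable conclusion is that honokiol pretreatment partly reduces early mechanical and thermal hypersensitivity after Freund's adjuvant in male BALB/c mice. The dexamethasone response confirms that the model detects an active treatment over this period. Similar effects at one dose each do not establish equal potency or a shared mechanism, and dosing before the adjuvant does not test reversal of established pain.

That would justify a place in the programme as a candidate for follow-up. The most useful next experiment is a dose-response study in a verified formulation, starting a day or more after adjuvant, with paw swelling and inflammatory mediators measured alongside withdrawal. A rotarod test would define the motor safety margin as the dose rises.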